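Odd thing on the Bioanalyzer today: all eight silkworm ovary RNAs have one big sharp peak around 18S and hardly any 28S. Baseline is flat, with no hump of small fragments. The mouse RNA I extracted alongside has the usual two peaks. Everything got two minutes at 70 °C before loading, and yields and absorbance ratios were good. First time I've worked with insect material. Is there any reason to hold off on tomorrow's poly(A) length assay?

No, go ahead. That is the normal trace for intact silkworm RNA after heating.

In most insects, the 28S rRNA is cut during maturation at a site called the hidden break. The two halves stay together by base pairing until you heat them, then run almost on top of the 18S, giving one big peak. Mouse 28S lacks this break, so it stays whole. Your sharp peak, flat baseline and lack of small fragments all indicate good RNA, and the break has no bearing on mRNA or its tail.

A few things are useful for tomorrow:

- Ignore any low or missing RIN and the 28S:18S ratio, since both assume an unbroken 28S. Judge these samples by peak sharpness and baseline.
- Keep the usual denaturation step in your poly(A) protocol, as the rRNA splitting does no harm.
- Store the RNA at minus 80 °C overnight, thaw it on ice and use your normal input.

If you later send these samples to a sequencing facility, tell them it is insect RNA so they don't reject it as degraded. Should they want evidence, an unheated aliquot will usually show the 28S peak, but you don't need that before your assay.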